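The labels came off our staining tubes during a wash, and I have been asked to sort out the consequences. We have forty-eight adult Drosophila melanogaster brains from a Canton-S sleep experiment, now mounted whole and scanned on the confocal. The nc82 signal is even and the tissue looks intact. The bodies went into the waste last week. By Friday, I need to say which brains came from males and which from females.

The customary move is to size the DA1 glomerulus, but that could miscall roughly one brain in seven, and it ignores stronger differences in the protocerebrum. I will first examine the ring encircling the mushroom body peduncle, the arch above the central complex, and their meeting point, the lateral junction. Then I will check the pars intercerebralis region at the dorsal midline. All four are visibly bulkier in males in unregistered slices. After studying depth-matched references of each sex, I will test myself blind on other known brains, expecting almost no mistakes, before tackling these.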